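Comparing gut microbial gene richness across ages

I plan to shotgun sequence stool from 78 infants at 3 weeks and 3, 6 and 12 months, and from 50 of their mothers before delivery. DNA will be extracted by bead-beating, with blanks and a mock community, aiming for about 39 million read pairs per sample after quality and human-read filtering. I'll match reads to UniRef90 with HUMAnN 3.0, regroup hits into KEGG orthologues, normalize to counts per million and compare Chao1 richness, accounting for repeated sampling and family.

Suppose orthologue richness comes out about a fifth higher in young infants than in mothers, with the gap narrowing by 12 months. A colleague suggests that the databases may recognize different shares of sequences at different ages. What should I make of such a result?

I'll follow a gene from stool to the final count. Bead-beating and 39 million pairs should recover it if its carrier is reasonably abundant. It must then match UniRef90, and that family must carry a KEGG orthologue assignment. Otherwise it ends up unmapped or ungrouped and adds no richness.

Could those losses differ enough by age? Young infants often carry abundant E. coli and Klebsiella, which are exceptionally well annotated, and one such genome supplies roughly 2,000–3,000 orthologues. Mothers carry many more species, largely anaerobes with poorly characterized genes, while their enterobacteria may be too scarce to detect fully. Regrouping also collapses equivalent genes from hundreds of species into single entries. Against a total of several thousand orthologues, a fifth is only about a thousand, so these effects could easily produce the whole gap. It would then narrow as adult-type anaerobes take over.

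Next, I see that counts per million cannot restore the discarded genes. Chao1 also needs integer singleton and doubleton counts, which HUMAnN's normalized abundances don't supply, so it would either collapse to observed richness or depend on arbitrary rounding.

I'd therefore read the result as more detectable annotated orthologues in infants, while expecting true gene richness to be higher in mothers. My colleague's concern could reverse the conclusion. I'd compare unmapped and ungrouped fractions by age, check whether enterobacteria supply the extra orthologues, and measure gene richness at equal read depth against a catalogue assembled from these samples, keeping unannotated genes.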